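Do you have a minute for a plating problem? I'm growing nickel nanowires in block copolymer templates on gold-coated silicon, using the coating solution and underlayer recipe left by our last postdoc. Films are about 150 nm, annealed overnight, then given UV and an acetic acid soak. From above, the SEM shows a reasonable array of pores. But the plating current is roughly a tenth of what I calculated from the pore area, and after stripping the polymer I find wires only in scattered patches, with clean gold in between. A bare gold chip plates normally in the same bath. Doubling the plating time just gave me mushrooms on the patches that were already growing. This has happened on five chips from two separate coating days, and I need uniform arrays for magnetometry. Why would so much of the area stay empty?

Most of your pores probably never reach the gold. At 150 nm, cylinders can look perfect on top yet bend or stop below, especially if the inherited solution contains homopolymer. Next likeliest is underlayer covering the pore bottoms, followed by poor wetting or incomplete PMMA removal.

Split one chip. Give one piece 10 to 20 seconds of oxygen reactive ion etching, prewet another with ethanol then water without letting it dry, and double the UV and soak on a third. Whichever restores the current identifies your fix. Cleave a fourth for cross-sectional SEM.

If the cylinders are interrupted, make fresh solution from neat diblock, start at 40 to 60 nm and work upward. Check that the underlayer suits gold, since hydroxyl brushes graft poorly there. For longer wires, use anodic alumina.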